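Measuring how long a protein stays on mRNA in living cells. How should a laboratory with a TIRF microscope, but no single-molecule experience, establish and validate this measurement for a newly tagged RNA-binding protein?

I would anchor a reporter mRNA to the plasma membrane and watch single HaloTagged proteins arrive and leave. Anchoring keeps each RNA in the TIRF field for minutes. Use 24 MS2 loops, bound by MCP-GFP-CAAX, and put your protein's binding site well away from them.

Establish the method with tandem Halo-PCP and one PP7 hairpin first, so you can troubleshoot the imaging separately from the biology. Despite its nanomolar affinity in vitro, expect repeated visits of a few seconds, though this may vary with construct and cell type. Your own protein's timescale needs its own pilot.

- Check that your fusion is full length, localises normally and ideally rescues a knockout. Use endogenous tagging or weak stable expression.
- Induce only enough reporter for well separated spots. Image at 37°C with focus lock, and register the channels with multicolour beads.
- Start with 0.1 to 1 nM JF646 or JFX650 Halo ligand for 15 minutes, wash well, and titrate until spots are sparse and bleach in single steps.
- Use 50 to 100 ms exposures at intervals of roughly 0.1, 0.5, 2 and 10 seconds, keeping illumination per frame constant. Settle on about a tenth of the dwell time or less.
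- Track the RNAs in TrackMate, then read protein intensity at those positions. Keep gap closing minimal, since it can merge separate visits. Check some traces by eye, and treat events cut short by the movie ending or RNA loss as censored.

Validation needs a reporter with a mutated site, a binding-defective protein, and the same analysis at RNA-free positions to measure chance colocalisation. Measure bleaching with immobile Halo under matching illumination, such as a membrane Halo fusion in fixed cells. Fit survival curves, aiming for several hundred events across three days. The corrected lifetime should agree between intervals that resolve it, whereas one lasting a constant number of frames suggests bleaching or tracking errors. If signal loss is dissociation, dwell should change little with laser power and shorten on a weakened site.

If binding outlasts the dye, use longer intervals or FRAP on RNAs carrying multiple sites. If the protein is nuclear, use inclined illumination and tracking or FRAP there instead. Before collecting a large dataset, confirm by RNA immunoprecipitation that it binds your reporter.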